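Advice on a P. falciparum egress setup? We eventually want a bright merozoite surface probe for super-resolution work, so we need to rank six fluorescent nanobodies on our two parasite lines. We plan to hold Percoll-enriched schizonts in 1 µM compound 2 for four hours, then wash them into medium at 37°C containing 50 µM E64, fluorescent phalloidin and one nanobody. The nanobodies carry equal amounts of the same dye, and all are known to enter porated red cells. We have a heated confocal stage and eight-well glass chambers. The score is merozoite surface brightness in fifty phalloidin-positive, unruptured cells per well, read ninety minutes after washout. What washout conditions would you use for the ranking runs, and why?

Once compound 2 is removed, the parasites should discharge their egress proteases, break the vacuole membrane and porate the red cell, while E64 prevents its final rupture. Your score then reflects how much dye sits at the merozoite surface, which depends on access and exposure time as well as binding.

Phalloidin reports that the red cell's actin is accessible, so a damaged schizont with an intact vacuole could stain while keeping nanobodies away from its merozoites. After a healthy four-hour hold, though, I would expect such cells to be a minority shared across wells. In normal egress the vacuole opens before poration, so your gate should select the right stage.

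Differences in entry or labelling could masquerade as differences in binding, but all six enter porated cells and carry equal dye. Haemoglobin could dim the signal, but should largely escape through the pores. Cells will also porate at different times, though most should do so within roughly half an hour, leaving about an hour for staining. Egress proteases remodel the merozoite surface, but E64 spares the main one, SUB1, so you should be ranking on the processed surface.

Unbound nanobody between tightly packed merozoites could also look like surface staining. At equal concentrations that background should be similar for all six, and confocal sectioning reduces it, so it is more likely to compress differences than reverse them. None of this justifies changing the design.

I would wash twice, quickly, in 37°C medium containing 50 µM E64 and no compound 2, then resuspend in the same gassed medium with phalloidin and an equal molar concentration of each nanobody. Warmth and thorough removal let egress restart promptly, while continuous E64 keeps the cells scorable. Stagger the washouts so that every well is read at ninety minutes, and use a spare well with an irrelevant labelled nanobody to set background. I am fairly confident this will give a sound ranking.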